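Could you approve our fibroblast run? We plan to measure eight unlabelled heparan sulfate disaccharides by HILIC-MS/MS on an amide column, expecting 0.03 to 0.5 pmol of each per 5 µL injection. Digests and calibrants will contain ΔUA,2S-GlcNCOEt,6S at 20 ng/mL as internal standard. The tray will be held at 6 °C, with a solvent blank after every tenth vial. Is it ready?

One ingredient stays at full strength however scarce your analytes become, and it closely resembles one of them. Any signal that such an additive lends its relative will dominate once the real amount is small enough.

Your injections carry about 0.17 pmol of a standard just one CH₂ away from ΔUA,2S-GlcNAc,6S. Expect that disaccharide to read high in lean digests, while your solvent blanks look clean.

The internal standard can set the detection floor for this analyte, probably through an N-acetyl impurity. It may need around 0.25 pmol, ten times as much as the others, even the fragile trisulfated one. Add replicate blanks containing only the standard, ahead of any concentrated calibrants, and extract all eight analytes' transitions. Vary the spike to see whether any background follows it. Then use the smallest spike that gives precise areas, matched in digests and calibrants, and report anything indistinguishable from the spiked blank as not detected.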